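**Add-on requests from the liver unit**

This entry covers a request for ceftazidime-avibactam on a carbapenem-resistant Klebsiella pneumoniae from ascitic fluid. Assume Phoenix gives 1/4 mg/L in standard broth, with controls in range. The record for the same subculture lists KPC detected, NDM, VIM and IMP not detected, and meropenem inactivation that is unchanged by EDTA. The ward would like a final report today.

Most staff would simply report the drug as susceptible, and here that is correct.

1. Read the enzyme results already on file. They matter because some Enterobacterales making a metallo-β-lactamase, a zinc-dependent enzyme that escapes avibactam, test susceptible in standard Phoenix broth. A carbapenem-resistant isolate with no such results would need direct testing before release.

2. Note that this record answers the question. The gene test found none of the three main metallo-β-lactamases, and binding zinc with EDTA left carbapenem destruction intact. Together with the detection of KPC, these findings identify a serine carbapenemase, which avibactam inhibits.

3. Apply the ordinary breakpoint. A minimum inhibitory concentration of 1/4 mg/L falls within the susceptible range of 8/4 mg/L or less, and the controls support the run.

4. Order nothing further. Zinc supplementation serves to investigate isolates with a working metallo-β-lactamase, so it has no role here.

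5. Release the result as susceptible and send the liver unit its final report today.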